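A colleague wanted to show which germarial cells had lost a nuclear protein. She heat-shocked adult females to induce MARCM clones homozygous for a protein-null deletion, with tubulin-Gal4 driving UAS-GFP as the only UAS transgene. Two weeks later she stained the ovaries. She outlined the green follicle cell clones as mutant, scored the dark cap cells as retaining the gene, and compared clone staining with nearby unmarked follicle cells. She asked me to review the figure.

The natural first move is to follow the GFP outline, and here that is right. The outline becomes unreliable when Gal4 drives a hairpin, because weak or earlier activity can silence a gene without visible fluorescence. That is why c587 RNAi can deplete cap cells in addition to escort and early follicle cells, even after rearing at 18°C.

Her flies carry no hairpin. Gal4 only supplies the label, and protein loss follows from mitotic recombination, which makes a daughter cell homozygous for the deletion while removing Gal80. A trace of Gal4 activity in a neighbor cannot remove that neighbor's working gene. Adult cap cells do not normally divide, so her heat shock would not have made them mutant either. Two weeks also gives inherited Gal80 ample time to clear from dividing follicle clones.

I told her to proceed with the usual measurement: subtract background, divide clone intensity by that of unmarked follicle cells at the same stage, and summarize across females. Her outlines and her reading of the cap cells can stand.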